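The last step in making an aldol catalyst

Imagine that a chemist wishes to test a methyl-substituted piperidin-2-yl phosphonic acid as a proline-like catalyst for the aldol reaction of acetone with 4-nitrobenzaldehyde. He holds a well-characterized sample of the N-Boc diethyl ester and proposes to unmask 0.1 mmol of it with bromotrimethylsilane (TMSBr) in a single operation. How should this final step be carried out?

The step should include both 3-mercaptopropyl silica and triethylamine. When TMSBr alone deprotects such a compound, some N-alkylation is to be expected. Liberated ethyl bromide is the suspected agent, although direct proof is lacking. The side reaction matters here because a tertiary amine cannot form the enamine on which proline-like catalysis depends.

First, the ester and 3.5 equivalents of the silica (about 290 mg at 1.2 mmol/g) are dried together under high vacuum for no less than 30 minutes. Dry acetonitrile is added to make a mobile slurry, followed by 6.0 equivalents of triethylamine. After 5 minutes of stirring at room temperature, the flask is chilled to 0 °C and 5.0 equivalents of TMSBr in acetonitrile are added dropwise. Complete deprotection takes 12–48 hours at room temperature.

Spare ester should be kept, as the yield can be as low as about one fifth. A reasonable workup to try is to filter, concentrate and hydrolyze in aqueous methanol. The catalyst should then be desalted by reversed-phase chromatography before it goes into the aldol reaction.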